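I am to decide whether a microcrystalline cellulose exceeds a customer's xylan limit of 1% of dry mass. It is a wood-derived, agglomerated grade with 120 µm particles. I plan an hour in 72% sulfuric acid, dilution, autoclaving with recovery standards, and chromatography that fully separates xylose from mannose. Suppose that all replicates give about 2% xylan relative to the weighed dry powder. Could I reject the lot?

The usual objection would be mannose hiding in the xylose peak, but my column resolves them.

I pause longer over giving bulky particles such a brief treatment, since a reagent releases nothing from regions it never enters. Some grades like this stay partly undissolved after an hour, probably through slow acid entry, and yield more glucose when milled and swollen for four hours. The missing glucose inflates xylan's share of recovered sugars.

That may well happen here, but it can exaggerate xylan only if recovered sugar is my denominator. Mine comes from the balance. Undissolved material cannot add xylose to the liquid, so fuller hydrolysis could only leave the figure unchanged or raise it. I will run the ordinary hour and, if it gives 2% of dry mass, reject the lot.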